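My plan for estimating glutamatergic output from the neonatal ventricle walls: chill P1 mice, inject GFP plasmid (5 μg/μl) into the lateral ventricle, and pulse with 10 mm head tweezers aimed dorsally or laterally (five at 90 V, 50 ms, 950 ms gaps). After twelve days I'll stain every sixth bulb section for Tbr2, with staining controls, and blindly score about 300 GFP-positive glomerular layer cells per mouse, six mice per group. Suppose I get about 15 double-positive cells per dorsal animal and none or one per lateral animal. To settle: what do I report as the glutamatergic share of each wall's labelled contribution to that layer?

The 10 mm paddles are large relative to a P1 head, so I should consider whether the two orientations really label different walls. DNA moves towards the positive electrode, so orientation sets the targeted side even with a broad field. Some overlap at the dorsolateral corner is likely, but it would make the groups more alike. Extensive mixing could not give 15 cells against none or one, so the targeting is adequate for this comparison.

The dorsal share is 15/300, or about 5%, based on roughly 90 of 1,800 cells. The lateral share is 0 to 0.3% per mouse, at most six of 1,800. Sampling every sixth section affects numerator and denominator alike, so no multiplication is needed.

I'll report that about 5% of dorsally labelled glomerular layer cells are glutamatergic, as identified by Tbr2 at twelve days, against virtually none from the lateral wall. I'll show all six values per group with their mean and spread, treating the mouse as the replicate.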